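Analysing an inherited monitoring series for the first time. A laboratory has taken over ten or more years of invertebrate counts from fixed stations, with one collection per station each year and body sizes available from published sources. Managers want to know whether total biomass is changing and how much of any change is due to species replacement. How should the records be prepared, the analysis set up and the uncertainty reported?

Estimate the biomass trend first, then partition it against a sampling baseline, because missed species look like replacement.

1. Harmonise names to a consistent taxonomic level, standardise effort, separate zeros from missing samples, and flag method or staff changes.
2. Multiply counts by one published dry mass per taxon, matching life stage. This cannot detect size changes within species.
3. Model log biomass against year, with random station and year effects, checking autocorrelation.
4. Use a Price partition to separate losses, gains and changes in persisting species.
5. Randomly halve each collection's individuals and partition between halves, both ways, for a zero-year baseline that excludes real decline. Compare years using those same halves, and regress each component on years apart, including zero. Clumping can make this understate noise, so check against field replicates.
6. Report annual percentage change and turnover beyond the baseline (per half-sample), with 95% intervals, bootstrapping whole stations for the partition. Check sensitivity to the heaviest taxa.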